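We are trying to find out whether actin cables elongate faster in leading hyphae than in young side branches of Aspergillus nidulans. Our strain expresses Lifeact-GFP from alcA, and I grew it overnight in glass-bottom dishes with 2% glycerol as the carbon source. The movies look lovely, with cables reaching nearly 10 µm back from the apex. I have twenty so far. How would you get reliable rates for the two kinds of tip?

I would record them again in minimal medium with 2% threonine plus 0.01% glucose. Your cables are about three times the usual length, which points to stabilization by Lifeact. Even glycerol allows enough alcA expression to slow elongation roughly sixfold, and that could hide any difference between tips. Threonine with a trace of repressing glucose lowers expression further and restores most of the movement.

Try a few accurately measured glucose levels near 0.01% in your dishes, and keep the faintest one that you can track. Hold inoculum, volume and incubation time steady, grow overnight at 28°C, and image without changing the medium. Capture frames 100–200 ms apart for 30–60 s. Each rate is the length gained by an in-focus cable divided by the duration of that growth phase.

Look for 2–5 µm cables growing at around 0.4–0.6 µm/s in leading hyphae, and add slightly more glucose if they remain long and sluggish. The recipe has limited validation and may leave some slowing, so check against a separate GFP-tropomyosin strain grown in 2% glycerol.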